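Anyone mapping a bacteriophage genome would assume that its end lies where read edges pile up and coverage steps down. With Ion Torrent sequencing, both signs can fall short of the true end, for unknown reasons. They come from one DNA library and shift together. A sharp boundary may thus belong to the sample alone.

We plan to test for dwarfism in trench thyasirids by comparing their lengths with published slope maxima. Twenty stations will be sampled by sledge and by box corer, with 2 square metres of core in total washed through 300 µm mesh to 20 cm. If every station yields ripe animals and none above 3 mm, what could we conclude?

Here too, all the evidence for a limit would share one collection process, and would inherit its losses. The catch is our library, and the station maxima are our coinciding signals. Larger clams, possibly deeper, rarer or patchier, could be absent throughout, making the population look dwarfed.

We could conclude that these animals mature small. Their full-grown size and form would remain open, because both can change after maturity. Before claiming dwarfism:

1. Calculate what the cores allow. The 95% upper density limit is about 3 divided by area, here 1.5 large animals per square metre, ignoring patchiness and unsieved depths.
2. Sieve deeper layers separately, and search sediment-rich trawls.
3. Match any large shells by larval shell or DNA.
4. Lacking deep, large-volume samples, report "to 3 mm in the material examined; larger individuals may have escaped the gear".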